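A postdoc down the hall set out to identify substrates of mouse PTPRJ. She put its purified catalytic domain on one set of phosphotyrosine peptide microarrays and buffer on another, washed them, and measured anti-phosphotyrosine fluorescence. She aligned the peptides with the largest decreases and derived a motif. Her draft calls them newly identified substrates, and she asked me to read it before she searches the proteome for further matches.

The draft shows reduced antibody binding, which does not establish dephosphorylation. Her motif could describe where PTPRJ sticks and shields phosphotyrosine, or what a contaminant prefers. I would ask for three things before the search.

First, she should show dependence on catalysis. That means calculating fractional loss, 1 − (treated/buffer), at well-stained spots for equal concentrations of wild type and catalytic mutant. Mutant hits can outnumber wild-type hits, but automatic subtraction could discard trapped substrates. Adding 100 µM orthovanadate or 600 µM competing phosphopeptide should prevent the decrease, although both can also displace bound enzyme.

Second, she should look for shielding by probing for PTPRJ and by stripping both slide sets before phosphotyrosine detection. Successive 20-minute washes in 6 M and 3 M urea, then water, should uncover shielded spots.

Third, and most important, she needs HPLC time courses, quenched with 1% trifluoroacetic acid, showing product from soluble hits and a known substrate but none from a random non-hit.

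Until then, the peptides are candidates and the motif is tentative.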